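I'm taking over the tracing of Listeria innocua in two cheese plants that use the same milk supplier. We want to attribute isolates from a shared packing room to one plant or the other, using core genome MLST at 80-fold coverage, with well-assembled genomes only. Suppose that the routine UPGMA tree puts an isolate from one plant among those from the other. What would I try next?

Resequencing is the reflex, but with that depth and good assemblies I doubt it would help. More telling is that both populations may have a recent common ancestor. Few changes would then divide them, and individuals that have mutated more could look remoter than members of the other population.

The milk could have seeded both plants, and UPGMA, joining by distance, might invent a transfer between them or blame the wrong one. This can happen in L. monocytogenes, with allele cutoffs too. In L. innocua I only suspect it.

So next I'd look for clades, regardless of how close the isolates seem. I'd take many isolates per plant, add an outgroup, and root a neighbor-joining tree built from combined assembly-based and assembly-free calls. If UPGMA is at fault, the stray should leave the other plant's clade. I'd then list the separating variants and confirm with whole-genome SNPs before attributing anything from the packing room.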